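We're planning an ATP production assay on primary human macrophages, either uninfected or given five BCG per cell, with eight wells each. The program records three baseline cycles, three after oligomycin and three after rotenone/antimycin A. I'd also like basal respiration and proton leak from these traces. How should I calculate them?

You'll be using a late reading as the background for earlier ones, which misleads if something added along the way changes that background. In heavily infected macrophages, FCCP followed by rotenone/antimycin A can do so, probably through an oxidative burst, driving calculated basal respiration and leak below zero. That artifact requires the uncoupler, however, and your program contains none.

These two parameters need a non-mitochondrial rate from FCCP-free wells, and all of yours qualify, so use the ordinary calculation. Within each condition, average the normalized minima after rotenone/antimycin A. Take that value from the last baseline rate for basal respiration, and from the lowest oligomycin rate for leak.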